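What else can move a score? Psychologists measure exploration by how often someone picks the poorer of two options. But after the rewards are swapped, the poorer option is the former favourite, so creatures of habit look adventurous.

Ecologists read merged land cover maps as amounts of habitat. Yet a forest score also falls when the source maps disagree, so species in badly mapped country can seem to shun forest. Both numbers have an unadvertised second ingredient.

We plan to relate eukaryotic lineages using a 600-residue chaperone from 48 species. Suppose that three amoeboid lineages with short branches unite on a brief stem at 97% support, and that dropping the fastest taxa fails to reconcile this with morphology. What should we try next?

Support may have a second ingredient too, and groups rich in it would be flattered. Our counterpart of habit or map agreement is probably slow evolution. When faster relatives attract one another, the least diverged sequences can be left together by ancestral residues, and we would mistake leftovers for kin.

So rank divergence without this tree. Add 100 random sequences of matching length and average composition, one at a time, and record where parsimony attaches them, since they favour divergent branches. Remove groups attracting at least 5%, and repeat for about four rounds. If our amoebae consistently attract the fewest, report their clade as indistinguishable from artifact, and seek other genes.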